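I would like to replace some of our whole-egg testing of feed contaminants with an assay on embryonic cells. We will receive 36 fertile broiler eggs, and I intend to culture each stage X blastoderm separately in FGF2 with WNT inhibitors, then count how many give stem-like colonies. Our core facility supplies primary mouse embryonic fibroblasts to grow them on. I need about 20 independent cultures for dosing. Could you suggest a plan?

Each positive well arises when blastoderm cells stay undifferentiated on their feeder, so your count depends heavily on that layer. On primary fibroblasts, most cells differentiate in this medium, and 36 eggs might yield only three or four cultures. Request mitomycin-inactivated STO mouse fibroblasts instead, on which most embryos should give colonies. Include both IWR-1 and XAV-939, and hold FGF2 at 4 ng/mL. Schedule dosing early, because the cultures last only several passages. Evidence across breeds is thin, so try a few spare broiler eggs first.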